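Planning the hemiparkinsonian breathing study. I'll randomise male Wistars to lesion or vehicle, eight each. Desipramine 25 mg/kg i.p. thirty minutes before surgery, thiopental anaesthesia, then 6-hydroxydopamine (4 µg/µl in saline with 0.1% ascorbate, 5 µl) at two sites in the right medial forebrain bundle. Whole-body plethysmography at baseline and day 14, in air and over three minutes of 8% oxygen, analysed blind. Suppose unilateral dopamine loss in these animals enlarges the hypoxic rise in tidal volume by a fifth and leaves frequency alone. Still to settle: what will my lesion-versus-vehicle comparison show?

Provided both groups receive desipramine, they share the premedication, thiopental, surgery, ascorbate and repeated hypoxia, so those effects cancel. What remains is whatever the toxin does, and the first question is whether that extends beyond dopamine.

Ascending noradrenergic fibres run through the medial forebrain bundle and can take up 6-hydroxydopamine. However, desipramine at 25 mg/kg thirty minutes beforehand is a standard, effective way to block that uptake. Protection may be incomplete at this substantial toxin dose, but any loss should be partial, mainly one-sided and concentrated in the forebrain. The carotid bodies and the brainstem circuits that generate the hypoxic response lie far from the injection. Residual damage would have to shift the tidal volume response by nearly a fifth to erase the effect, which is unlikely. Measuring tissue noradrenaline alongside dopamine would document the selectivity.

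Body weight is a second consideration, because lesioned rats often gain less than controls. A deficit of roughly 5 to 10% could inflate volumes expressed per kilogram by a similar amount, altering the apparent size of the effect without reversing it. Expressing the hypoxic rise relative to each rat's air value in the same session removes that scaling, and absolute volumes can be reported alongside.

The comparison should therefore show similar groups at baseline and, at day 14, a hypoxic rise in tidal volume about a fifth larger in lesioned rats, with no systematic difference in frequency. The fifth applies to the increment: if vehicle rats rose from 2.0 to 3.0 ml, lesioned rats would rise from 2.0 to about 3.2 ml, making hypoxic tidal volume and minute ventilation only about 7% higher. With eight per group, the interval around that modest difference may include zero, but the between-group comparison of change from baseline is a fair estimate of it.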